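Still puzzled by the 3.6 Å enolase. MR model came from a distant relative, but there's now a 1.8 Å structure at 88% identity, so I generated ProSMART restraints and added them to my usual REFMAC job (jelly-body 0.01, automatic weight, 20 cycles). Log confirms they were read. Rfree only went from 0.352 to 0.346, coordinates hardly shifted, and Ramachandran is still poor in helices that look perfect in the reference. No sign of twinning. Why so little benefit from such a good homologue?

My best bet is that the jelly-body restraints are cancelling the benefit. They resist changes to the current interatomic distances, so at sigma 0.01 they hold the model near its old conformation while ProSMART tries to pull it elsewhere. Twenty cycles gives it little time to move. Turn jelly-body off and run 40 cycles with ProSMART, keeping local NCS restraints if you have several copies. If that is unstable, bring jelly-body back at 0.02 to 0.05. Then refine the output for 20 cycles with jelly-body at 0.01 and no ProSMART restraints. The first run pulls the model towards the homologue, and the second lets it relax into your data.

Next, the external restraints may be too weak or too sparse, since being read doesn't mean they have much effect. Check that the ProSMART alignment covers every chain, then try EXTERNAL DMAX 4.2, EXTERNAL WEIGHT SCALE 10 and EXTERNAL WEIGHT GMWT 0.02, placing the keywords before the restraint file is read. Raise the scale two to five times if little moves. Keep automatic X-ray weighting, which usually gives a better Rfree, and only try a matrix weight of 0.005 to 0.02 if bond RMSD stays much above 0.01 Å. Also set MAKE HYDROGEN NO, as riding hydrogens tend to raise Rfree slightly in REFMAC at this resolution. That may vary with version, so compare paired runs if you want them for clashes.

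The other likely cause is error inherited from the distant search model. Refinement rarely fixes flipped peptides or register shifts, and REFMAC deliberately downweights external restraints that disagree badly with the model, so the worst regions get the least help. Superpose the reference in Coot and inspect the bad helices. General sloppiness points to the restraint settings, whereas reversed carbonyls or displaced sequence need rebuilding.

With 88% identity, I'd actually restart from the homologue in parallel, and I expect that to win. Superpose it on each chain, correct the sequence and rigid-body refine the two domains separately, since enolase opens and closes. Then refine in two runs as above, keeping your existing free flags, and check the mobile active-site loops against the density.

Judge the runs on Ramachandran statistics and maps as well as Rfree. If both stall near 0.35, check for anisotropy, an unmodelled copy or a wrong space group. LORESTR can automate further restraint trials.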